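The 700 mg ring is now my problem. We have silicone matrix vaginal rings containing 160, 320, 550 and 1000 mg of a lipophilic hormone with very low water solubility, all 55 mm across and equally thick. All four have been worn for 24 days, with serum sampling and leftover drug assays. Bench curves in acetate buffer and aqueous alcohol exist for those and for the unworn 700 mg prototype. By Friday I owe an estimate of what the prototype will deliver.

Multiplying the 320 mg result by √(700/320) would give nearly 50% more drug, but that gain may not exist. A hormone this insoluble could saturate the small amount of vaginal fluid, leaving delivery capped by how quickly the body removes it.

Overlapping acetate curves would alert me, and the leftover assays will decide. If the 550 and 1000 mg rings gave up similar masses while staying mostly full, I expect that mass from 700 mg too, whatever happens in alcohol.

For the time course, I'll fit each alcohol curve, P(t), with a burst and two exponential pools. Dividing both rates by (1 + γ) gives P(t/(1 + γ)). So I can find the bench time t*, in days, at which release equals the mean worn loss, and calculate γ = 24/t* − 1. I need four separate values, since one average would erase any plateau. Then I'll interpolate γ at 700 mg and slow the prototype's curve.

This hasn't been widely tested, so before Friday I'll refit without 550 mg and see how closely I recover it.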